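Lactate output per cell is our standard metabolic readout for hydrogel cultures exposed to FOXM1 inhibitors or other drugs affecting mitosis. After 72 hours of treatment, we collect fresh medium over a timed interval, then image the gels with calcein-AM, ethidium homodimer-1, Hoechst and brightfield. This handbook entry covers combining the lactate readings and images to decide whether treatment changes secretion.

1. Build the denominator from calcein bodies, with nuclear seeding switched off. Treated cells can lose their Hoechst signal yet exclude ethidium. If half do, dividing by nuclei doubles the apparent secretion rate.
2. Record dead cells separately and flag bodies visible only in brightfield, because affected cells can be dim.
3. Assign DNA to the surrounding body and score it as intact, fragmented or undetectable. This keeps unstained cells in the table and prevents fragments from becoming extra cells.
4. List unresolvable colonies by number and size. Their nuclei cannot supply a dependable count, so withhold per-cell rates where colonies contribute substantially.
5. Scale the live body count to the whole gel, since all of it supplies lactate. Calculate rate = lactate released ÷ (live cells × hours).
6. Report the fragmented and undetectable fractions with each rate, so readers know the condition of the secreting cells.
7. Compare with blinded hand counts and restain fixed gels for lamin. Signal loss is poorly characterized beyond high-dose FDI-6 and need not mean the nucleus is gone.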